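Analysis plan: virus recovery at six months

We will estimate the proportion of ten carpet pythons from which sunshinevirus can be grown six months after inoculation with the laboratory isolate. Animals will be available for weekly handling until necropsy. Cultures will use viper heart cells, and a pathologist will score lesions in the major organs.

The primary outcome will be recovery from liver, kidney or a final-month swab. Lesion scores will not guide specimen choice. At this stage the brain is the most consistently affected organ, yet it is negative in routine culture, so an estimate based on it would miss infected animals.

Oral-cloacal swabs will be placed weekly in 3 mL of sterile phosphate-buffered saline. Those with high loads by quantitative PCR (qPCR) will be filtered at 0.45 µm and cultured. This procedure can recover virus from animals whose tissues later yield none, but it has not been compared with same-day tissues or simpler swab handling. Liver and kidney, which often yield virus, will be pooled within each animal at necropsy.

A positive culture will require syncytia and qPCR confirmation. We will divide the number of positive animals by the number cultured, listing earlier swab isolates separately. Brain will be reserved for histology, qPCR and viral staining. Because failed culture does not exclude infection, the remaining animals will be classified as "no isolate obtained".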